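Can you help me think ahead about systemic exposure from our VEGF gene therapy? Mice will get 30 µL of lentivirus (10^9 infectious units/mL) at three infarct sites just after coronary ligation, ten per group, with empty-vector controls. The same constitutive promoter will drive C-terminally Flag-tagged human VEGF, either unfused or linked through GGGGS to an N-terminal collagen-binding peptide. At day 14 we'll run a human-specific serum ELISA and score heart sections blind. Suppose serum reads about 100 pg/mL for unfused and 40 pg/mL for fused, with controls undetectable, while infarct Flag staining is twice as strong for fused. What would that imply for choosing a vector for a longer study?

Lower serum VEGF alongside stronger infarct staining is the pattern expected from local retention. Weaker transduction or expression would lower both readings, so neither explains it well. The remaining question is what else the components and handling could do.

The peptide and linker could alter folding or receptor binding. However, a short, flexibly attached peptide at VEGF's already flexible N-terminus lies outside the receptor-binding core, so a large loss of activity is unlikely. A modest change would affect potency without reversing the distribution result. Provided the peptide follows the signal sequence, secretion should also be preserved, and extracellular Flag staining along collagen would confirm that the protein is not simply trapped in cells. Flag itself may weaken neuropilin binding at the C-terminus, but both constructs share it.

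The ELISA antibodies could recognise the fusion less well, or it could be lost to the clot or tube. Explaining the whole difference would require only 40% relative recovery. That is improbable for such a small addition: tubes and clots offer essentially no collagen, serum proteins block plastic, and the mouse VEGF released by platelets is invisible to this assay, as the controls indicate. Poor recovery would also leave the stronger tissue signal unexplained.

Fixation and washing could preferentially preserve matrix-bound protein, exaggerating the staining difference. That would still reflect anchoring, and it cannot affect serum, although twice the staining should not be read as exactly twice the protein.

These results would favour the fused vector for the longer study, with about 60% less circulating VEGF at day 14 and more held in the infarct. They would not yet establish better repair or long-term safety. The longer study should retain an unfused comparator and follow serial serum VEGF, perfusion and cardiac function, also checking for oedema and angioma-like vessels, since constitutive expression will keep local VEGF high.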